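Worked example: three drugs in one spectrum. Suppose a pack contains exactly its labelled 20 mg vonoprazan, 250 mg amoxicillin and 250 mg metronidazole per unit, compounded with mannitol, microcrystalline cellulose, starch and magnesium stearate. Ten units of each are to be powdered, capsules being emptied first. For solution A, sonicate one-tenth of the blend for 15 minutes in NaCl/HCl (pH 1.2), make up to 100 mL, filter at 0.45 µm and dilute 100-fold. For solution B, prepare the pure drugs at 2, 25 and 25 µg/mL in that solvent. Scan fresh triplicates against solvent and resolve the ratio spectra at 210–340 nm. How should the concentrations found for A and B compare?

Your one-tenth portion contains 20 mg vonoprazan and 250 mg of each antibiotic, provided the capsules are emptied fully and the blend is well mixed. In 100 mL that gives 0.2, 2.5 and 2.5 mg/mL, and dilution gives 2, 25 and 25 µg/mL, matching B.

The first place you could lose drug is in the solids left on the filter. Amoxicillin has limited solubility near its isoelectric point, but protonation at this pH lets it dissolve at 2.5 mg/mL, and the other two also dissolve. Together they consume roughly 2 mmol of the 6–8 mmol of acid available, so the extract stays strongly acidic. Cationic, low-dose vonoprazan would be the most vulnerable to adsorption, with 1 mg bound costing you 5%. However, cellulose and starch are essentially neutral, their few carboxyl groups are protonated, and sodium ions compete for any remaining sites. Magnesium stearate yields uncharged stearic acid, so there is no substantial ion exchanger here. Filtering before dilution also makes membrane losses small.

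Once dissolved, amoxicillin can undergo acid opening of its β-lactam ring, and A has the extra sonication. Its half-life at this acidity is on the order of hours, so 15 minutes should cost roughly a few percent at most, unless the bath gets hot. The products also retain the phenolic chromophore. Keep the bath cool and scan promptly.

In the cuvette, excipient background would most affect the weak vonoprazan signal. But mannitol barely absorbs in this range, the insoluble material has been filtered out, and any soluble traces have been diluted 100-fold. Both solutions present essentially the same spectral overlap to the calculation.

You should find that A and B agree within ordinary analytical error, at about 2 µg/mL vonoprazan and 25 µg/mL each of amoxicillin and metronidazole, with standards expressed on the label's free-base or anhydrous basis. Recovery should be close to 100%, with vonoprazan showing the most scatter.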